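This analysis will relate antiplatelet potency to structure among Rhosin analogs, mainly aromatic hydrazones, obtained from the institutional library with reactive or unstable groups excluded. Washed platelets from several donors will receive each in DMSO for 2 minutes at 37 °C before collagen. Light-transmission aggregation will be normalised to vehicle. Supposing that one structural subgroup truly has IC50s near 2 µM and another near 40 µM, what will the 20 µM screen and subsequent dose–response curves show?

I'll start with the arithmetic. With a Hill slope of 1, a 20 µM dose gives about 91% inhibition for an IC50 of 2 µM and 33% for one of 40 µM. Collagen aggregation often gives steeper curves, and a slope of 2 makes those figures 99% and 20%. Either gap comfortably exceeds ordinary donor variation.

Could the library samples have degraded or been mislabelled? Hydrazones can hydrolyse, but aromatic ones are generally fairly stable in DMSO and over minutes at neutral pH, and unstable groups were excluded. Erasing a twentyfold difference would require about 95% loss across the potent subgroup, whereas even 20% loss only moves 2 µM to 2.5 µM. An occasional bad vial would produce an outlier, which LC-MS of the key compounds would identify.

I also wonder about solubility, because defining a 40 µM IC50 needs concentrations of 100 µM or more, where flat aromatic compounds may precipitate. That could leave the top of the weaker curves incomplete, but it would hardly make those compounds look potent.

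So I expect the screen to separate the subgroups clearly, with roughly 90–100% inhibition for the potent one and 15–35% for the weaker one. The potent compounds will bunch near the ceiling, so ranking them needs the curves. Those should give IC50s near 2 and 40 µM, about twentyfold apart. I'd include weaker analogs in that follow-up, span about 0.1–200 µM at constant DMSO, and report a lower bound wherever solubility prevents reaching half inhibition.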